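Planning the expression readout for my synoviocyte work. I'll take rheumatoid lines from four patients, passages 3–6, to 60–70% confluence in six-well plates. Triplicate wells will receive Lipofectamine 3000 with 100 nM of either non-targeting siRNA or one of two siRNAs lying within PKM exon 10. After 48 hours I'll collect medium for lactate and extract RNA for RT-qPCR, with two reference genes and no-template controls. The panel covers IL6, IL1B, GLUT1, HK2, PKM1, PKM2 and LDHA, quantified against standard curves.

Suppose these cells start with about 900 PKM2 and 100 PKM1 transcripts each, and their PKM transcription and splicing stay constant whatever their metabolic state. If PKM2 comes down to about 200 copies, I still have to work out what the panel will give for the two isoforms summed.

The simple expectation is 200 PKM2 plus an unchanged 100 PKM1, giving 300 copies per cell.

That would be too high if the siRNAs also silenced PKM1, which shares most of its sequence with PKM2. An equal knockdown would leave about 22 PKM1 copies and a total near 220. However, exons 9 and 10 are mutually exclusive: mature PKM1 carries exon 9, and PKM2 carries exon 10. Both siRNAs lie within exon 10, so their targets are absent from PKM1 mRNA, and the two exons, although related, differ too much for efficient cross-cleavage to be likely. The shared pre-mRNA does contain exon 10, but siRNAs act mainly on spliced transcripts in the cytoplasm. With transcription and splicing constant, PKM1 is made and degraded at the same rates as before.

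The simple sum therefore holds. The panel should give about 300 copies per cell against 1,000 in the control, a 70% fall overall. PKM2 drops by about 78%, while PKM1 stays near 100 and now makes up a third of the total.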